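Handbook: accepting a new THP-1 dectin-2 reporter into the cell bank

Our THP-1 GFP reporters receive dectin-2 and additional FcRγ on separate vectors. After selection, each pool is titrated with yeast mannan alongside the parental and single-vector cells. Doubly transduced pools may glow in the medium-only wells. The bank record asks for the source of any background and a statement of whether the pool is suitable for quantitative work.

1. Compare all four untreated populations. Continue if the glow requires dectin-2. Suspect recognition of the culture's own glycans, which extra adaptor can amplify into a visible response.
2. Set up flasks containing 25 mM mannose, 25 mM galactose and no supplement. This is the key test, because expression controls cannot show binding. Only mannose should compete.
3. Wait 48 hours, then mock-stimulate for 16 hours and acquire. GFP disappears too slowly for a short incubation.
4. Verify that mannose leaves dectin-1 signaling intact, since metabolic effects could also dim cells.
5. Record a mannose-specific decline as "probable self-recognition, glycan source unresolved." Test every pool, because the underlying evidence covers just one line.
6. Judge suitability by channel capacity against receptor-only cells, because greater brightness and a lower EC50 can accompany information loss. From roughly 100,000 events over nine doses, maximize H(dose) + H(binned GFP) − H(joint) over dose probabilities, with H = −Σp log₂p.
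7. Repeat on subsamples of size N and record the intercept against 1/N, since sparse bins exaggerate capacity. Shuffled data should score near zero.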